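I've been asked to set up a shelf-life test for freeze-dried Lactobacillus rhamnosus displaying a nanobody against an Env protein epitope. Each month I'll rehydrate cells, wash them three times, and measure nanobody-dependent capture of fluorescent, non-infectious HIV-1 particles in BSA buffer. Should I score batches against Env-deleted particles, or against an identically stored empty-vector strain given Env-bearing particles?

Leftover cryoprotectant is what everyone will ask about, but three washes should remove it.

My concern is that the first choice defines failure by a blank that could give signal in its own way. Such a blank uses up the margin between working and dead. It reminds me of cells in collagen that drift outward under nominally even attractant, perhaps because the gel adsorbs it, so that subtracting their drift can understate a real response. If Env-deleted particles are my drifting control, an ageing but useful batch will reach apparent zero too soon, and I'll assign too short a shelf life.

Those particles can in fact adhere to L. rhamnosus more than Env-bearing ones, probably through producer-cell glycoproteins meeting bacterial lectins. Binding in 50 mM methyl-α-D-mannopyranoside lowers this roughly four- to sixfold and leaves nanobody capture intact.

I'll score display minus empty-vector signal with Env-bearing particles, with 9.7 mg/mL sugar in every tube. Since drying might change the cell surface, I'll first test both particles on both rehydrated strains, with and without sugar. Env-deleted binding should fall while capture barely moves.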